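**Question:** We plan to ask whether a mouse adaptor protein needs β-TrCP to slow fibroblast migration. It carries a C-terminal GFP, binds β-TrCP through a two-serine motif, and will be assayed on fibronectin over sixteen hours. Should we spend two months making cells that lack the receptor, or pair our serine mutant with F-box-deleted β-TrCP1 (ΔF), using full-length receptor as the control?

**Best answer:** Look at where the two treatments in your quicker option act. One destroys a binding site, and the other sits on that very site. Whenever a site is made unavailable, everything that uses it may be shut out, so two ways of doing this can agree regardless of which partner does the work.

If your adaptor slows migration by recruiting something else to those serines, both the mutation and ΔF could restore movement, and you would wrongly credit the ligase. An inert full-length control wouldn't protect you, since equally expressed proteins needn't occupy the motif equally. All three results would support only motif dependence.

Whether your adaptor has another partner is an open question. The warning comes from HIV-1 Vpu countering tetherin, where labs disagree about the need for β-TrCP, so you have to check in your own fibroblasts.

Spend the two months. Don't settle for siRNA, because Vpu's activity can survive knockdown even though knockout can remove nearly all of its motif-dependent part. Delete both β-TrCP1 and β-TrCP2, and compare wild-type adaptor with the serine mutant in parental, knockout and receptor add-back cells, dividing each speed by that of the same line expressing GFP alone. Claim ligase dependence if knockout reduces the wild type's effect to the mutant's and add-back restores it.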